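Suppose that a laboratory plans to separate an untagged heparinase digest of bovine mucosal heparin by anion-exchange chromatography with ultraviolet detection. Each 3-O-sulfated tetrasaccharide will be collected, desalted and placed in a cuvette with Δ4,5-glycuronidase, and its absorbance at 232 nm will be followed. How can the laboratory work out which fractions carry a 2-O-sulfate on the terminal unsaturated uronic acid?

Absorbance falls when glycuronidase removes the unsaturated residue, which requires a free 2-OH. A flat trace therefore means either 2-O-sulfation or some other obstacle. In sulfanilic-tagged digests of this heparin, unsulfated ends of such tetrasaccharides often survive. Whether untagged fractions behave likewise is unsettled, so start by testing the sulfate itself.

Incubate each fraction with 20 milliunits of Δ4,5 2-O-sulfatase (pH 7.0, room temperature, 24 hours), checking activity on ΔIs-IIsglu. Compare with untreated material by LC-MS. Removing one sulfate subtracts 80 Da, so assign 2-O-sulfation to fractions showing that loss.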